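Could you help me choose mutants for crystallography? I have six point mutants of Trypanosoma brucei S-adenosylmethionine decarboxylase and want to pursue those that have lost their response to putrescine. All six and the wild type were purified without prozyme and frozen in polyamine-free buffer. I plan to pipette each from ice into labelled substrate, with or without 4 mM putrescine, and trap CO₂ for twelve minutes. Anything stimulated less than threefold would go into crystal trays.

Change the order of addition before choosing. Putrescine appears to activate this enzyme slowly even at 4 mM, so responsive proteins could fall below your cutoff. Split each protein, including wild type, into tubes with and without putrescine. Hold both, capped and without substrate, for two hours at 37°C. Then start with prewarmed substrate, keeping putrescine constant, and apply your cutoff to the ratio of blank-corrected rates. Basal activity reportedly survives this treatment, but mutants may differ. Before setting trays, check that each candidate's basal rate holds and that a third hour adds no stimulation.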